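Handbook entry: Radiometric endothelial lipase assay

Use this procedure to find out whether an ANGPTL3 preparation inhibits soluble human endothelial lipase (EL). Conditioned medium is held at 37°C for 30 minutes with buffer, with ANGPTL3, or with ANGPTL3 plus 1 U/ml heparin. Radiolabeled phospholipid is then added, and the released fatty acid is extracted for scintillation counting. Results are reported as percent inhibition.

Most people first divide every count by the buffer count. However, heparin at this dose shortens EL's half-life from roughly 25 to 15 minutes, which can resemble 40% inhibition here even while it blocks ANGPTL3.

1. Add a tube containing EL and heparin alone, because the buffer tube misses this extra decay.
2. Warm all four tubes equally long, because the loss depends on time.
3. Subtract blanks and calculate 1 − (counts with ANGPTL3 / counts without) within each heparin level, so that decay cancels.
4. Compare the two ANGPTL3-free tubes, because these half-lives rest on limited evidence.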